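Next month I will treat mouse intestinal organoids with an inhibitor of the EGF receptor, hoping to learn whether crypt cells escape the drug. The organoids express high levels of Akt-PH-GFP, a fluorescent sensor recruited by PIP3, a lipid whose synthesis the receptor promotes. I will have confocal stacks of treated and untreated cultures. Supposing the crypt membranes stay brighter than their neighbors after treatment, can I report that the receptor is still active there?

That claim requires knowing how crypts look with the receptor gone. In early Drosophila embryos, a related PIP3 sensor, strongly expressed GFP:Grp1[PH], stays concentrated at both poles without Torso, the receptor that stimulates PIP3 production there. This is not established for your sensor or tissue, but the same behavior would make an effective drug look like a failure.

Acutely deplete the receptor in a few organoids, verify its loss by staining, and image them beside controls without changing the settings. If crypt enrichment vanishes, run your drug comparison as designed.

If it remains, introduce a membrane marker into the depleted organoids and inhibit PI3K, the enzyme that produces PIP3. A declining sensor-to-marker ratio argues for real PIP3 that does not need this receptor. If the marker is just as concentrated in crypts, divide the sensor signal by it. If you see neither, the first things to try are lower expression or a different sensor.

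Report escape only where drug-treated crypts exceed the receptor-depleted ones.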